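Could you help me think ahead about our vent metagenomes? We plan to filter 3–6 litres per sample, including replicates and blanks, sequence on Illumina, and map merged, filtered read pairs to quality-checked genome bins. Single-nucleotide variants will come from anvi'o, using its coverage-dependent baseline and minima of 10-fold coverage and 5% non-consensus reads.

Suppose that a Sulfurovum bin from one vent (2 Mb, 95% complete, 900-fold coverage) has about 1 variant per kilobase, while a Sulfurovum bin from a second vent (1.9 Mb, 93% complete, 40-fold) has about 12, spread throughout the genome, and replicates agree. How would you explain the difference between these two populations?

The first thing I notice is that coverage differs more than twentyfold, so I want to know whether variant calling could create the contrast. At 900-fold, the baseline sits near the 5% floor, and variants above it are detected reliably. At 40-fold, the baseline is stricter and sampling misses more low-frequency alleles. That favours finding variants in the first bin, which has fewer, so unequal sensitivity probably understates the gap.

Could sequencing errors inflate the shallow bin instead? Passing the baseline at 40-fold takes several non-consensus reads at one position. With merged, filtered pairs and error rates of roughly 0.1%, that should happen far too rarely to supply 11 extra variants per kilobase, particularly with agreeing replicates.

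I also wonder about reads recruited from related Sulfurovum. Cross-mapping from distant relatives would concentrate in conserved genes and mobile elements, and it would have to account for most of the variants to erase the difference. Their spread throughout the genome argues against that. Close relatives mapping everywhere would themselves be the coexisting strain diversity being measured. The similar bin sizes and completeness give me no further reason for doubt.

So I would read this as a real difference: the first population is dominated by one lineage or a few very similar ones, while the second contains a more diverse mixture of strains. Low diversity together with high coverage, assuming comparable sequencing effort, most likely reflects a recent clonal bloom or selective sweep at the first vent. The second has probably kept its diversity through longer persistence or mixing of source populations. These counts alone cannot separate selection from a founder event, and I would subsample the first bin to 40-fold before quoting an exact fold difference.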